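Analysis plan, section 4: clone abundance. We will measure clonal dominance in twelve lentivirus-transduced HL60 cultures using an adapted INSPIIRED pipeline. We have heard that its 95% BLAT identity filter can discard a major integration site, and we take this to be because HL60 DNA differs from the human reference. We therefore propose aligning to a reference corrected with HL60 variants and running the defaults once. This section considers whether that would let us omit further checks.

The checks will stay. Affected sites vanish because their reads score below the cutoff, but differences in flanking DNA are only one possible reason. Untrimmed bases or read errors could also be responsible, and a corrected reference would fix neither. It would also leave shear-length undercounting of large clones untouched.

We will refilter each set of alignments at 95%, 80% and no cutoff and inspect sites that jump. Because this pipeline can largely miss a site at all three settings, we will also run IS-Seq as a whole, with its own libraries and a mapping-quality threshold of 0.

Controls will contain a single-copy clone at 100%, 75%, 50%, 10%, 1% and 0% in polyclonal DNA, at 500 ng. We will compare their shear-length, read and unique molecular identifier (UMI) fractions, allowing that UMIs and reads can run about ten percentage points low at 50–75%.

Default results will stand where leading sites agree across cutoffs, pipelines and counts. Elsewhere, we will report IS-Seq results and size large clones by UMIs.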